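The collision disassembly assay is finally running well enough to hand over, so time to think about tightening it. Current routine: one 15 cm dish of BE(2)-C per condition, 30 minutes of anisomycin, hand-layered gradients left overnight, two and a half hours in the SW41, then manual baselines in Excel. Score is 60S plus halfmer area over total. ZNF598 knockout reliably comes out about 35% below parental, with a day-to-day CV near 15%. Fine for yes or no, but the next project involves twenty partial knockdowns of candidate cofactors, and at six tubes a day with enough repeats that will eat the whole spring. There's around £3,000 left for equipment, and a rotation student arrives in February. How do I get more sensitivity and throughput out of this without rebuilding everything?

Change the score first. Anisomycin produces halfmers without ZNF598, so they probably dilute your effect. Score the fall in polysomes and rise in 60S and 80S, all of which the knockout blunts, as fractions of total minus matched untreated values. Average those that separate cleanly, scaling parental to 0% inhibition and knockout to 100%. This composite needs validating, so try old traces first.

Screen the twenty knockdowns with a dual-fluorescence poly(A) stalling reporter by flow cytometry, and save gradients for the best four or five. With your current score, a half-knockout effect needs roughly twelve repeats per group. The reporter measures readthrough, so also spin any strong mechanistic candidates it misses.

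Script the baselines, load equal A260 and include parental in each spin. Then try a short anisomycin dose and time series, starting near 500 nM.

Freeze lysates and layered gradients in batches, thawing gradients overnight in the cold, so two spins a day become routine.

Spend the money on reporter reagents and perhaps used spare buckets. The student can start by measuring parental versus knockout reproducibility.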